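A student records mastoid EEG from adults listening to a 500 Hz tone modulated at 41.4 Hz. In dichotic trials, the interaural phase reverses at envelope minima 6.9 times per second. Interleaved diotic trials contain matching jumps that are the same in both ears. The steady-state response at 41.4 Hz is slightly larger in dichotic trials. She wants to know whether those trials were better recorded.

**Does the larger peak show better recording?**

No. The switching response has harmonics, and 6 × 6.9 = 41.4 Hz. An envelope response A and a harmonic H at relative phase φ combine to give sqrt(A² + H² + 2AH cos φ), a shift of roughly H cos φ. Although single phase changes can suppress the response, regular switching at these settings tends to raise the measured peak modestly.

**How can she assess this explanation?**

She should average complex spectra from epochs of whole switching cycles, then examine 34.5 and 48.3 Hz in both conditions. Dichotic peaks about as large as the difference between conditions make overlap plausible, even if the full response dwarfs them. They are not proof, since periodic modulation of the envelope response also creates neighboring peaks. Subtracting their magnitudes would ignore phase.

**What should she use to check quality?**

For these data, she should use nonharmonic noise bins and artifact rejection rates. Next time, she should keep the switch rate and modulate at 82.8 Hz, where the harmonics have largely died away.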